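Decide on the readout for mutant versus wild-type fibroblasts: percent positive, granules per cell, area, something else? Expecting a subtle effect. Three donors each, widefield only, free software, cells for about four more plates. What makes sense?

I'd make the primary readout the fraction of each cell's cytoplasmic area occupied by granules. It's continuous, corrects for variable fibroblast size, and holds up when widefield blur merges neighbouring granules. Keep count and percent positive as secondary measures. Counts can fall as granules fuse, and percent positive saturates, though it's the better choice if cells respond all or nothing.

Use one plate to find a half-maximal stress, where subtle differences show best. Assuming arsenite, try 50 to 500 µM for 45 minutes. Use the other three for independent repeats, each carrying all six donors at unstressed, half-maximal and maximal doses. Match passage and density, and mix up well positions.

Stain for G3BP1 and DNA, then image at 40x or higher with fixed exposure, aiming for 200 cells per donor and condition on each plate. In CellProfiler, correct illumination, outline cells from the diffuse G3BP1 signal, enhance speckles and apply one detection rule throughout. Tune it blind to genotype, checking that unstressed cells score near zero.

Average to one value per donor and compare three against three, showing every donor and the confidence interval. Extra cells won't overcome donor variation, so a small effect may remain inconclusive. If it looks promising, more donors or an isogenic corrected line will help more than further plates.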